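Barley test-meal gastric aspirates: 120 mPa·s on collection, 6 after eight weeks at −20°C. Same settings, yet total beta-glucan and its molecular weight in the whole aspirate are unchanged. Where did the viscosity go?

Most likely the beta-glucan has come out of solution. Freezing concentrates it between ice crystals, where the chains can associate into aggregates or a cryogel that gentle thawing won't redissolve. Total assays still count that material, and the extraction for molecular weight redissolves it, so both look unchanged. Enzymatic or acid breakdown would have lowered the molecular weight.

To check, thaw an aliquot, look for gel flecks or sediment, spin it and assay beta-glucan in the supernatant and pellet. I would expect much of it in the pellet. Viscosity depends so steeply on dissolved concentration that a partial loss can explain a large fall. Measure a second, whole aliquot, heat it in a sealed tube at 80°C for 10 minutes with mixing, then cool and remeasure. If flecks remain, try 80 to 90°C for about 30 minutes. Treat a barley-free aspirate identically if you have one, because heating alone can raise viscosity. Substantial recovery beyond that control supports aggregation, although heat also alters starch and protein, so it won't give you a valid original value.

If the beta-glucan is still dissolved and heating restores little, the lost viscosity probably came from starch or mucin, degraded by salivary amylase or pepsin during handling. Treating fresh aspirate separately with lichenase and amylase will show which polymer contributes.

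Next time, measure at 37°C straight after collection, and separate the supernatant before freezing anything for soluble beta-glucan. Use the fresh readings for this study, and keep the frozen material for total content and molecular weight.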